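Uridine can rival adenosine at the first position of a messenger RNA's tail when the tail is sequenced after ligation and PCR. Other methods find little there. Nobody knows why, and extra reads from the same library carry any bias along.

Likewise, a third molar can exceed its predicted size by length yet fall short by area, which includes width. Measuring more lengths never exposes this. In both cases, repetition leaves an influential choice untested.

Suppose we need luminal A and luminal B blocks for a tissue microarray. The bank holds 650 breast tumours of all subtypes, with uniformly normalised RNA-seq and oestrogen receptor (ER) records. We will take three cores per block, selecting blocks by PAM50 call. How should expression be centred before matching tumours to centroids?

Our untested choice, like the library method or tooth measure, would be the usual random reference subset. Many tumours correlate almost equally with two centroids, so even large ER-matched subsets disagree on about 5% of calls, and chance would pick some of our blocks. Unlike the tail and tooth discrepancies, this one has a known correction, which leaves about 1%.

1. Classify provisionally against medians from at least 100 random tumours, 60% ER positive.
2. Across all 650, calculate each gene's mean log2 expression per subtype.
3. Average these means equally, omitting Normal-like if scarce.
4. Subtract this from the original log2 values and reclassify.
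5. Repeat from ten subsets, and flag switching or nearly tied tumours before coring.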